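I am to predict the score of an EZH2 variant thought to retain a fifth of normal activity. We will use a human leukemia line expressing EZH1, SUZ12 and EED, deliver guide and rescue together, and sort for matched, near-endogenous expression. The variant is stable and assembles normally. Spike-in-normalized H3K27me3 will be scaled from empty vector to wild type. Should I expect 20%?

Overexpression flattering a weak enzyme is the obvious concern, but the sort deals with that. What bothers me is that our baseline cells have lost a protein and may respond. A control that moves the readout by itself leaves less for the treatment to show. I remember that arabinose, used to switch on bacterial gene silencing, can suppress a target unaided, leaving little knockdown to measure.

Here EZH1 probably takes over the vacant partners, so I would be subtracting methylation that my variant's cells lack. If empty vector lay, say, a fifth of the way from dead enzyme to wild type, my variant would score zero. I expect under 20%, though I can't say how far.

EZH1 rises after knockout and drops on rescue whether or not the added EZH2 works, so my zero should be a dead rescue. I'll add Y731F, check its numbering, expression and assembly, and blot EZH1 throughout. Within each replicate I'll calculate 100 × (variant − dead)/(wild type − dead), listing empty vector separately.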